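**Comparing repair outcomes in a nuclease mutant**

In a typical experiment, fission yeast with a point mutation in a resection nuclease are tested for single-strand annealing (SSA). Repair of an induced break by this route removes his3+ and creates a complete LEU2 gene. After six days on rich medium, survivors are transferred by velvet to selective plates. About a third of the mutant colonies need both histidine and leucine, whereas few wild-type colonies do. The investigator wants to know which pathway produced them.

Sequence these colonies before calling them end joining, because cells carrying rebuilt LEU2 can still fail on selective replicas. Take at least 10–20 per strain from the rich plate, with parental and Leu+ controls. Intact LEU2 lacking the intervening DNA establishes SSA, while end joining requires its own junction. Scale the double-negative count by the confirmed SSA fraction and add it to the His− Leu+ count before dividing by all survivors. Test for delay by following cutting and product with qPCR. Evidence for this discrepancy is sparse, so check each strain.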